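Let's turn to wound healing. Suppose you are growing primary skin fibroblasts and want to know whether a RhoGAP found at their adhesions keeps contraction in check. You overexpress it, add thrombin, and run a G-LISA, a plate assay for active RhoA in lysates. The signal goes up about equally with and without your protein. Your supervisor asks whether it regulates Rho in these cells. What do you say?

Say you can't tell yet. Lysis mixes every compartment, and in endothelium DLC1 can shut down basal Rho activation without reducing the total. Whether your fibroblast protein does likewise needs testing.

So give the cells dT-2xrGBD, a probe that gathers at active Rho, and illuminate just their bottom surface with total internal reflection fluorescence. Subtract background, normalize each footprint to its own pre-thrombin brightness, and compare at two minutes. Do GFP and dead-enzyme controls brighten while wild type stays flat, across three independent experiments? Then your plate assay missed local inhibition.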